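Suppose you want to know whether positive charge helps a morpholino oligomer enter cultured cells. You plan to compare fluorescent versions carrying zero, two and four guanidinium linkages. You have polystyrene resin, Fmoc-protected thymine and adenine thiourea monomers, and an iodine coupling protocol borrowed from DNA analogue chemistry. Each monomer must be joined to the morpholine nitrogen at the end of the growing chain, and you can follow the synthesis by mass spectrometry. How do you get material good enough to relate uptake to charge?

Run every guanidine coupling with a large excess of N-ethylmorpholine as the base. Your borrowed protocol uses tetramethylpiperidine, or TMP, which suits primary amines. Your chain ends in a secondary amine, and TMP, crowded as it is, competes with it for the carbodiimide. Monomer is lost as TMP adducts, and any chain that misses a coupling lacks a charge you meant to test. Merely reducing TMP keeps the competition going. N-ethylmorpholine is tertiary, so it cannot tie up monomer that way, and using plenty improves the yield without costing you Fmoc.

Swell the resin in dichloromethane, since acetonitrile swells it poorly. Add iodine, then base, then thiourea. Try about 5, 10 and 20 equivalents of base on small portions, and settle where the yield stops rising. Do these steps by hand, because sulfur precipitates and can block tubing, then move to the synthesizer for phosphorodiamidate extension.

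Confirm each purified oligomer's mass before it goes onto cells. Experience extends only to four such linkages with thymine and adenine, so pilot anything beyond that.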